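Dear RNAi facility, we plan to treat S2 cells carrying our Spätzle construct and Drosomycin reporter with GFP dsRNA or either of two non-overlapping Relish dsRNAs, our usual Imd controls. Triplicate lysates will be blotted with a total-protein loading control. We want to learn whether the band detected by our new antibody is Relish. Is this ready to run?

Dear colleagues,

You are using a reagent associated with one pathway while stimulating another. Removing a shared component can disable both, which misleads whenever the whole loss is assigned to just one.

Here, Relish silencing can remove Spätzle-induced Drosomycin activity, as Dorsal silencing does, even though upstream Imd components are dispensable. Experience varies between laboratories, so anyone assigning pathways should check their stock and rely on MyD88 and Imd knockdowns.

Your conclusion, however, concerns the identity of a band. Both dsRNAs target Relish whichever pathways it serves, and a fall in luciferase would not change that. Go ahead as written, with no additional pathway controls. Load equal protein and look for a band of the expected size that weakens with both Relish dsRNAs relative to GFP.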